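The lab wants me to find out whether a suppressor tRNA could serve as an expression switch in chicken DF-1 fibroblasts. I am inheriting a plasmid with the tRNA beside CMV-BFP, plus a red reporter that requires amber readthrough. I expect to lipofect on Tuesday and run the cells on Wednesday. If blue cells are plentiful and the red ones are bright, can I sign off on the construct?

I need more than that. In lipofected A549 cells, a CMV marker on the tRNA plasmid leaves far fewer cells reading through, although both of those signs look fine at 20 hours. I can't assume chicken cells either share or escape this. I'll transfect the plasmid with and without its BFP cassette, copy for copy, topping up DNA with promoterless filler. What counts is the red percentage among all live cells. If BFP lowers it, I'll first try supplying BFP on another plasmid, then recount red cells before approving that design.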